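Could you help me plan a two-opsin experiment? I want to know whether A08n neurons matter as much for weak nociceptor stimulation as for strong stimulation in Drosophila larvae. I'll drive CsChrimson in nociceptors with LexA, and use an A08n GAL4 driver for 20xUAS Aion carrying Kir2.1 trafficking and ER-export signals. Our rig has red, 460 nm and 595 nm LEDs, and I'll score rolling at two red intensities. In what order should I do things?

The natural first move is to score rolling, give blue light and score it again. With your construct, that can produce convincing inhibition from an abnormal baseline. Aion with these signals at 20xUAS in A08n reduces the response to nociceptor stimulation before you ever activate it, so the first score would not represent normal rolling.

1. Replace the effector with 5xUAS Aion, keeping the signals. This is the most important change, and it leaves enough expression for silencing. You can use pUAST-attB at attP2.

2. Prepare three genotypes, each expressing CsChrimson in nociceptors. One has both the A08n driver and Aion, one has only the driver, and one has only the Aion transgene.

3. Give all three yeast paste with 5 mM all-trans-retinal, and keep them dark at 25 °C. Collect them under dim red light about 96 hours after egg laying.

4. Before using any blue light, compare rolling across the genotypes at both stimulus intensities.

5. Should the experimental larvae differ, remove stray light, deliver 595 nm light at 7 mW/cm² to close Aion, and score them again. A restored response tells you to improve light control. If the difference remains, try lowering expression further and repeat step 4.

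6. With baselines in agreement, record the initial response, then open Aion with about 30 seconds of 460 nm light at 0.08 mW/cm². Use this dim setting to avoid triggering CsChrimson. Record the response again.

7. Close Aion with 595 nm light at 7 mW/cm² and record a third response. Throughout, allow 30 seconds in darkness between steps for CsChrimson to recover.

Once you have confirmed inhibition and recovery, keep the line and compare the effect of silencing between your weak and strong stimuli.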